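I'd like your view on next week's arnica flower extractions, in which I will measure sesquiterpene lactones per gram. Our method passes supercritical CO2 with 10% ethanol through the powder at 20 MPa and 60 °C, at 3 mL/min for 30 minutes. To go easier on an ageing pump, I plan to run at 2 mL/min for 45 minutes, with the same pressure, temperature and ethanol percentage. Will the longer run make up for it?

Your solvent strength is unchanged, and the flowers still receive 90 mL of it. Extra time can fail when less modifier or a cooler vessel lowers the yield plateau. That outcome varies between labs, which is why those changes need a check of the weaker condition's cumulative curve.

Here the same fluid can release the same material from the tissue, and anything diffusing slowly gets longer to emerge. Expect essentially your usual yield. Set 2 mL/min, run for 45 minutes, and assay the extracts as you normally do.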